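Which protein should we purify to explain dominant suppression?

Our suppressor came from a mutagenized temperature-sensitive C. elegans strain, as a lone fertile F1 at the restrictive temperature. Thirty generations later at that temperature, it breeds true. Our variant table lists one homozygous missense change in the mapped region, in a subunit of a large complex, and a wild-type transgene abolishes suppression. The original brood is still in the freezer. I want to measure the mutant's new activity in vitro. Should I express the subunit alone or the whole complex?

Hold off on both, because there may be no new activity. Recovery in the F1 does not prove dominance, and your rescue is compatible with ordinary loss of function.

Two recessive mutations affecting one complex can suppress together as heterozygotes. Thirty selected generations could then fix the one that works alone when homozygous and eliminate a partner whose homozygotes cannot reproduce. You would end up with just the stable, rescuable line you describe. This history is thinly documented, but you can test it.

Sequence that original brood and the unmutagenized temperature-sensitive parent. Keep heterozygous variants, even at low read fractions, in essential genes or missing from today's line. Refiltering your current reads cannot recover an allele that has gone.

Meanwhile, recreate the missense change in the parent. If one copy restores fertility as in the founder, no partner is needed. If it takes two copies and RNAi also suppresses, screen the mapped early variants by RNAi. Then compare many double and single heterozygotes at the original temperature, balancing any lethal allele. If only the doubles are fertile, design your biochemistry around reduced function and include both gene products.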